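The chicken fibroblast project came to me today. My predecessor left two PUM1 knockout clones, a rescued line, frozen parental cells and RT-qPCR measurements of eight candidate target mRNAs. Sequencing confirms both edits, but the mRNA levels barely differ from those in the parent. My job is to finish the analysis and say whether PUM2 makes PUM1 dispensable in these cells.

Before explaining a flat result, I need to know what the parent expressed. Sequencing shows that the gene was edited, but it cannot show that there was protein to lose. Cultured lines can lack a family member, as some human HAP1 stocks lack FASTKD2. That varies between laboratories and may have no parallel here, so I will test our fibroblasts directly.

I will thaw the parent and measure PUM1 and PUM2 by RT-PCR and immunoblot, beside chicken cells known to express both. That control also shows whether our antibodies recognize the chicken proteins.

If PUM1 is absent, the knockout says nothing about dispensability, and I need an expressing line. If PUM2 is absent, it cannot be compensating, and both clones lack both proteins. I would report that and restore PUM2 in parent and knockout before comparing them again. The existing rescue cannot settle this, since it has the same ancestry.

Then I will blot the clones and rescued line to see whether PUM2 rises or falls and returns. My interpretation waits for those blots.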